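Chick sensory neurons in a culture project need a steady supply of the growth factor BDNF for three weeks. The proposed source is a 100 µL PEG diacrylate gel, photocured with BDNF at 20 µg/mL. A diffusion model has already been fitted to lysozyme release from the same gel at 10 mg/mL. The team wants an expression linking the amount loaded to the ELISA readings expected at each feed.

ELISA counts only protein that leaves the gel and remains recognisable. For gel volume V and starting concentration C, suppose curing radicals damage or tether up to L of protein per unit volume. If f(t) is the fraction of survivors released by time t, the detected mass is

M(t) = V × max(C − L, 0) × f(t).

This is a simplification of an unproven mechanism, but it shows the trap. When C greatly exceeds L, recovery looks complete. When C is near or below L, almost nothing appears, whatever the diffusion rate. The BDNF is five hundred times more dilute than the lysozyme, so the fitted model cannot vouch for it.

The remedy is to remove L by adding protein after the radicals have gone. Protein that enters easily also leaves easily, so f(t) must then be slowed. BDNF is positively charged, which suggests an anionic network.

Accordingly, dissolve 0.5% w/v Irgacure 2959 in PBS in darkness at 70 °C. After cooling, add 10% 4 kDa PEG diacrylate and 5% 3-sulfopropyl acrylate potassium salt. Exclude oxygen and cure for ten minutes at 365 nm. Wash in 5 mL PBS at 37 °C for five days, sterilise, and rinse three times. Offer 500 µL of BDNF at 2 µg/mL for 24 hours at 37 °C.

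Mass balance gives the uptake:

U = mass offered − mass in soak and rinses − mass lost in a gel-free tube.

Place the gel in 2 mL of serum-containing medium, renewed entirely at 2, 4 and 6 hours, daily for five days, then at two- to five-day intervals. Each collection has concentration cᵢ and volume vᵢ, so the fraction released is

F = Σcᵢvᵢ / U.

Compare each cᵢ with the neurons' requirement, tuning dose through the soak and duration through the comonomer. Only IL-4 in vitro supports this approach so far, so verify that late BDNF samples sustain neurons, using matched fresh BDNF and unloaded-gel medium as controls.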